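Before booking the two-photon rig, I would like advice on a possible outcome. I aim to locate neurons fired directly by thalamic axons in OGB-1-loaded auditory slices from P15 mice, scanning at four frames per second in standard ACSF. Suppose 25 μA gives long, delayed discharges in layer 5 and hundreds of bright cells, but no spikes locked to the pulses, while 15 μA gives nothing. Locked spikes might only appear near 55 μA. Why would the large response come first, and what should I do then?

A map made hastily at 25 μA would label network followers as thalamic targets. The long discharges are UP states, recurrent bursts that recruit many cells, and your scan is too slow to distinguish those cells from directly driven ones.

In this preparation, UP states can begin at lower currents than detectable short-latency firing. The evidence is limited and the reason is unresolved. A few excitable layer 5 neurons may set off the network, or sparse direct spikes may go undetected. Either way, you cannot count on a clean setting between 15 and 25 μA.

I would proceed as follows.

1. Confirm the ordering across roughly 10–150 μA, keeping separate tallies of locked spikes and UP states in layers 4 and 5. Standard ACSF would suit your map only if early firing were reliable and reached a plateau below the burst threshold.
2. Failing that, turn the current up and restrain the network. Use high-divalent ACSF containing 4 mM Ca²⁺ and 4.2 mM Mg²⁺, swapping phosphate and sulfate salts for chlorides, or add 40 μM APV.
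3. Watch layer 5 multiunit activity while giving four pulses at 40 Hz. Settle on a current, usually 50–100 μA, that triggers UP states trial after trial in standard ACSF without breaking through the block.
4. Scan when bursts are absent and the early field potential is still present. Expect to lose around eight or nine responders in ten.
5. Patch a sample to check for EPSPs within 5 ms and spikes within 10 ms, with jitter below 1 ms. Martinotti-like cells can spike later despite direct drive. Use 10 μM CNQX with 40 μM APV to expose antidromic firing.

The surviving field potential shows that input arrives, but some of its targets may have stopped spiking. If you need completeness, track a few on-cell during wash-in. Describe your map as an enriched, possibly biased subset of direct responders.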